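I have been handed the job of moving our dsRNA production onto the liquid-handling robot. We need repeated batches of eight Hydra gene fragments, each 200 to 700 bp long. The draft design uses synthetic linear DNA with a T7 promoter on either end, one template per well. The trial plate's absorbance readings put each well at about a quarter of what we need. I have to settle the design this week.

I could quadruple the wells, but each would still send polymerases toward each other, probably causing interference. Turning the promoters outward should raise yield at least about threefold. I'll need two copies of each target as direct repeats, flanking back-to-back promoters about 225 bp apart. Repeats can hinder synthesis, so I may join separately made halves. I'll also put three terminators at each outer end and program DNase and RNase T1 digestion before cleanup, since trimmed, terminated RNA shows fewer apparent multimers than run-off RNA. Our plate format is untested, so I'll compare purified yields on one target first.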